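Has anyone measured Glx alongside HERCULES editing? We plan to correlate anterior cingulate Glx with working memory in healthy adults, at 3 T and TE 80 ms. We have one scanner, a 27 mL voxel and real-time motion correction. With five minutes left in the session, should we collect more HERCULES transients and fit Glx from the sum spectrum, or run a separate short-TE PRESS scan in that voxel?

Best answer: Head movement is the obvious worry with a longer scan, but you already correct for it.

The first option asks a fit to untangle a weakened signal from its neighbours. More averaging reduces random noise but leaves overlap in place, so estimates may still reflect peak shape. For you, that could dilute a real correlation with memory.

In the related HERMES sequence, adult Glx from the sum can follow linewidth and vary more between people than Glx from the GABA difference spectrum, despite using all transients without subtraction. Overlap is only the suspected cause. Neither estimate reliably reproduces the short-TE PRESS ranking, even after rescaling. Results are mixed across labs, and HERCULES edits differently, so this is a suspicion in your case.

Run PRESS and make it primary. Then compare coefficients of variation and linewidth correlations, and require a consistency intraclass correlation above about 0.75 before dropping PRESS from future protocols.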